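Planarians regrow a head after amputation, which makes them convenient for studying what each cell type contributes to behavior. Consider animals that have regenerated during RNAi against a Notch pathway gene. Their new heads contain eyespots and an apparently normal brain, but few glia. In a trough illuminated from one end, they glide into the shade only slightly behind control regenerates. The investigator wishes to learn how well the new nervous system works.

A nervous system that copes at rest may still fail after sustained use. Glia are thought to remove neurotransmitters and waste, which could explain why their absence shows most clearly after prolonged stimulation. That mechanism remains untested, and the behavioral evidence is itself modest.

The informative design therefore measures the same animals twice. After a five-minute run from mid-trough, both groups spend 20 minutes in planarian water on an orbital shaker at 50 to 100 rpm, with an LED lamp shining from 25 to 30 centimeters. A momentary jolt should not be substituted. The second run follows straight away. A pilot on spare control regenerates should establish that their phototaxis and the water temperature hold steady.

Position is read each minute, with higher values toward darkness, and worms that never get there still count. Subtracting the control group's change between runs from that of the depleted group gives the effect, which is tested with allowance for repeated measures and batches. A negative effect reveals a weakness brought out by stimulation, although Notch knockdown may also affect cells other than glia.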